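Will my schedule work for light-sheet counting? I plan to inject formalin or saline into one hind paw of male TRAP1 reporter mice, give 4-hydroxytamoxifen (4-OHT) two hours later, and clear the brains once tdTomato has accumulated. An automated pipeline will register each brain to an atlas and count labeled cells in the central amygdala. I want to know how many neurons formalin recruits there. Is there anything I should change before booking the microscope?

Move the 4-OHT to five hours after the paw injection, in both groups. In male TRAP1 mice, hind paw saline by itself raises central amygdala labeling when the drug follows at two hours. At five hours, saline labeling is close to the unstimulated baseline, while formalin labeling is still well above it.

Two hours looks sensible because it sits near peak Fos, but it risks permanently tagging cells that respond to any injection. Clearing and automated counting cannot undo that. The label is set in the living mouse, and those cells will be just as real and red under the light sheet as the ones you want. Subtracting the saline mean gives you a difference in counts, but it cannot tell you which cells to remove from your map.

Keep the saline group, use identical detection settings for every brain, and analyze one central amygdala count per mouse. Stagger the animals so that each gets the same delay, with a paw injection at 9:00 followed by 4-OHT at 14:00.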